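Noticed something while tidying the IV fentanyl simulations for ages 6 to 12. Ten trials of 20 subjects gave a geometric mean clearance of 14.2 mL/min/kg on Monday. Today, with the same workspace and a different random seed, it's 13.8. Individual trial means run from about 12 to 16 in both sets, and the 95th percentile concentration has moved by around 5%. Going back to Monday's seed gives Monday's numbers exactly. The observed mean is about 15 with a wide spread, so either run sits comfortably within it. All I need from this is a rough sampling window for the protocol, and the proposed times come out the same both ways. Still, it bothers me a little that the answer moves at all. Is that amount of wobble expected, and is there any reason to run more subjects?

Yes, that amount of wobble is expected, and there is no reason to run more subjects for this purpose. Each seed draws a different 200 virtual children, with different weights, liver sizes, blood flows and enzyme abundances, so the summary moves just as it would between two real studies.

The size of the shift fits your own numbers. Ten trial means spanning 12 to 16 suggest a standard deviation between trials of about 1.3 mL/min/kg, which gives a standard error of about 0.4 on the overall mean. Two independent runs will often differ by that much, and a gap of up to about 1 would be unremarkable. The 95th percentile is less stable because it depends on the highest ten or so subjects, so a 5% move is ordinary too. Getting Monday's numbers back exactly with Monday's seed confirms that the seed explains the difference.

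More subjects would only refine a figure that is already precise enough. It takes four times as many to halve the noise, and your proposed sampling times are the same either way. A larger run, say 1,000 to 2,000 subjects, would be worthwhile if you later needed to base a dose limit on an extreme percentile.

Keep Monday's run, record the seed, software version and trial design with the workspace, and describe the clearance as about 14 mL/min/kg. You can put the sampling window into the protocol as it stands.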